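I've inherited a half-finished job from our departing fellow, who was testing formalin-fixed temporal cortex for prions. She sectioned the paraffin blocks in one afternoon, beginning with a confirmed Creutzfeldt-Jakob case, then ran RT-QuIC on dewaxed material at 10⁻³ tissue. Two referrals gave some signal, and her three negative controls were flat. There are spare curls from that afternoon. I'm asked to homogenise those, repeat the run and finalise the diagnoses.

Those spare curls can't settle this. Repeating may weed out random reactions, but anything the blade carried from the confirmed case could be in the spares too. I'll return to the blocks, shave off each face with an unused blade, and change blades again before collecting tissue.

Nor do three flat controls validate 10⁻³. With concentrated dewaxed brain, my worry is false signal more than inhibition. Some labs see it and others don't, and so few controls could easily miss it.

I need a few dozen identically treated negatives beside known positives, weak ones included, across 10⁻² to 10⁻⁸. If negatives react, I'll recut and retest them first, because diluting away a cutting problem could lose a weak case. Then I'll commit to whichever dilution divides the groups best, trying 10⁻⁴ first (10% homogenate, 1:1,000), and verify it on other known samples.

A referral will be positive there if at least two of four wells rise and its mean maximum clears the negative average by over five standard deviations. Signal surviving only at heavier loads needs another method's confirmation.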